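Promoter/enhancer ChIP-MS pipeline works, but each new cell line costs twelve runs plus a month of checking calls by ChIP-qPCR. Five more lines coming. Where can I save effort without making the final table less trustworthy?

Cut the ChIP-qPCR month first. If earlier calls held up, you have validated the method, so each new line only needs a small locus panel to check the pulldowns before injection, plus known promoter and enhancer proteins as benchmarks in the MS data. Fix thresholds from your validated results, leave borderline proteins unassigned, and reserve individual ChIPs for calls you will build on, plus two or three random ones to catch drift. Automatically flag Polycomb subunits as unreliable: at least in ES cells, they spread around repressed promoters low in both H3K4me3 and H3K4me1, so near ties can become false enhancer calls.

Keep three biological replicates of both marks, since the calls depend on them. If the other six runs are controls or extra marks, reanalyse an existing line with fewer and see whether the calls change. One pooled IgG per line may suffice, but don't share it between lines. Return to fuller validation for any line that misses the benchmarks.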